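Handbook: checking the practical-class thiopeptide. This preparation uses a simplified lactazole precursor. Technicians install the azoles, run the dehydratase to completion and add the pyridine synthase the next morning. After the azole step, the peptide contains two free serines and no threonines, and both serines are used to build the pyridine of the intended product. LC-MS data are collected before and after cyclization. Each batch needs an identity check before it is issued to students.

Withholding the synthase causes overdehydration when a precursor has a residue that should survive but has time to react, as in wild-type lactazole. Here both available serines must be dehydrated, and there is no spare site. Keep the staged preparation and use the intended product's mass.

1. Confirm a loss of 20.026 Da per azole, because incomplete azole formation would change every later mass.
2. Confirm a further loss of 36.022 Da in the linear peptide. This shows that both serines are ready for ring closure.
3. Subtract the leader amide and 18.011 Da from that intermediate to obtain the neutral macrocycle mass, since cyclization releases both.
4. Extract the product ion with a window of about 0.1 m/z. Include the routine traces one water either side, spaced by 9.005 at 2+, to document purity.
5. Check the leader amide and ±100 m/z around the 4+ precursor, which show whether cyclization finished.
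6. Compare retention time and MS/MS with reference material, because mass alone does not establish identity. Issue the batch if they agree.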